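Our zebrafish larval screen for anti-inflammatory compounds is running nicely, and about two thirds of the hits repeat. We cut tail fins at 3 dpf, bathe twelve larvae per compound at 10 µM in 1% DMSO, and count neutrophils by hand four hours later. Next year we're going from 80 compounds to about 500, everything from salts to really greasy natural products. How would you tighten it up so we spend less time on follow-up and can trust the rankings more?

I'd put the effort into automated counting and plate controls, since two thirds repeating is already respectable. Image a fluorescent neutrophil line such as mpx:GFP, count within a fixed distance of the cut, and validate against a few hundred blinded hand counts.

Randomise larvae after cutting, stagger batches to hold the four hour interval, and put vehicle and a dependable positive control on every plate. Rank by inhibition relative to that plate's vehicle. Six larvae on each of two days, from different clutches, will rank more reliably than twelve together.

With that range of chemistry, bath concentration will be a poor guide to exposure. Greasy compounds can precipitate, stick to plastic or accumulate in larvae, while charged ones may barely enter. Check for precipitate at dosing and readout, retest greasy compounds in glass, and treat polar negatives as inconclusive.

Before any follow-up, repeat hits from fresh powder at 1, 3, 10 and 30 µM, checking circulation and total neutrophils to weed out toxicity. For the final ten or so, measure levels in rinsed larvae by LC-MS to separate potency from uptake.

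Pilot the workflow on twenty old compounds, including hits that failed to repeat, and use those results to set your cutoff.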